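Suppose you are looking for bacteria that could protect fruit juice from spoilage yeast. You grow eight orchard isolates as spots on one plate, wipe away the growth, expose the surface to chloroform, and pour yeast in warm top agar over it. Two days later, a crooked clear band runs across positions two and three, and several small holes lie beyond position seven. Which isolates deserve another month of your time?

Many of you will pick two, three, and perhaps seven. That assumes each inhibitor stayed where it was made. But you just sent liquid across this plate. A peptide that penetrates agar badly may remain on the surface and ride along, leaving streaks and isolated holes. One isolate could explain everything you see. Throwing out the plate as damaged could lose you that isolate.

So write down clearing at the original spots, attached streaks, and separate patches as three different observations. Call two and three unresolved, and give seven no credit for being nearby. Since the source is unclear, grow all eight again, one per plate, marking each spot before wiping. Overlay an uninoculated plate too. Keep the isolates that inhibit repeatedly, even if the outline changes.

The evidence for this sweeping is limited, and no safe spacing is known. Test it by pouring duplicates from different sides. Streaks that turn with the flow support it, while similar holes on the uninoculated plate point to a faulty overlay.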